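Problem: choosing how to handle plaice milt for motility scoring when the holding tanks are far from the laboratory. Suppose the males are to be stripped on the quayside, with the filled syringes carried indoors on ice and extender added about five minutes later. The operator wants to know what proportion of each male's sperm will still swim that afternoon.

The five minutes without extender are the weak point. Cultured Senegalese sole milt diluted after such a wait is less motile, and stores worse, than milt collected directly into modified Leibovitz, probably because it sits in undiluted urine. Whether plaice respond alike is unsettled, so take immediate dilution as an inexpensive starting point.

Action: bring syringes to the quay already holding 200 µl of extender. Draw 50 µl of milt straight into each, carry them over ice, score promptly, and hold the remainder at 4°C for the afternoon reading.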